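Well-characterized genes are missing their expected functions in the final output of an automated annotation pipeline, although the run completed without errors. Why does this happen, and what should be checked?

Most often the function was found and then silently lost in a filtering or merging step, since a clean exit only shows that the programs ran. The quickest check is to follow five to ten affected genes, plus a few that worked, through the input, raw search hits, filtered hits and final table. The stage where the function disappears usually identifies the cause.

If good hits survive filtering but never reach the output, suspect mismatched identifiers, such as gene versus transcript IDs, version suffixes or truncated headers. Standardize them and count unmatched rows at each join. Mismatched database and mapping releases have the same effect, so use compatible versions and replace obsolete terms.

If hits vanish during filtering, inspect the thresholds and selection rules. Keeping only the best hit can favor an uncharacterized protein, and excluding electronic evidence removes most GO annotations in non-model organisms. An E-value of 1e-5 with 50 to 70% coverage is a common starting point, though specific functions need stronger evidence, such as orthology. In plants, also check any GO taxon filter, because some valid terms sit under, or regulate, terms marked as non-plant and get deleted with them. If the functions return with that filter off, build the allowed list from experimentally supported plant terms and their ancestors, and review conflicts with the constraints individually.

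If there are no raw hits, check that the protein is present and full length. Split or truncated gene models, overzealous repeat masking and the wrong genetic code can all spoil the input. BUSCO reveals widespread damage, and aligning a known protein to the genome with miniprot can recover individual genes. If the sequence is sound, look for an incomplete database, a wrong taxonomic scope or a batch that died unnoticed, especially when the missing genes are consecutive in the input.

Sometimes nothing has been lost. The gene may carry a more specific child of the expected term, which propagating up the ontology will reveal, or the published function may never have been curated. Its UniProt entry will help settle that.

If the cause stays unclear, run the affected proteins through InterProScan or eggNOG-mapper independently, and add literature-supported functions through a documented override file. Keep these genes as positive controls for every future run.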